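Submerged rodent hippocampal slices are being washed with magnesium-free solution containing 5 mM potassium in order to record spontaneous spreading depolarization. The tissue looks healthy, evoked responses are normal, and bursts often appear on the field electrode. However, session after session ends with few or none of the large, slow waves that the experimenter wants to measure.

The usual first move is to cut slices from younger animals. This is unlikely to help in rats, where even three-week-old tissue gives little or no spreading depolarization (SD) when submerged. Species and chamber matter most, so check them first.

1. Check the species. Seizure-like events (SLEs) without SD are normal for submerged rat slices and appear in about 75% of them. Adding flow underneath is unlikely to bring on SD. Adopt SLEs as your outcome, change to mice, or obtain rat SD with a true interface chamber or focal potassium.

2. Check the flow path. With mice, expect SD in only about 20% of slices superfused from above, but about 80% of those superfused on both sides. Raise the slice on a support that lets solution pass beneath it. Better oxygenation is the likely reason this works, though that is unproven.

3. Match the remaining conditions. These expectations apply to 350 μm horizontal slices at 32°C and 5–7 mL/min.

4. Place the electrode in CA3 and wait the whole hour. In mice, only around half of SDs reach CA1, and the first event typically takes over half an hour.

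5. Identify events with DC recording and transmitted light, since both kinds open with similar bursts. In mice, SD shifts the potential by about −3 mV and raises transmission by 13–18% in a front moving at 3–4 mm/min. SLEs are trains above 1 Hz, with about −0.7 mV and a nearly simultaneous 2–4% rise. Derive thresholds from your own recordings and score both.

6. Verify a continuing absence against mouse slices with two-sided flow. For no SD in n slices, report a 95% upper limit near 3/n, noting that clustering by animal raises it.

The rates derive largely from a single laboratory, so confirm them locally. They do not cover focally triggered SD or oxygen–glucose deprivation.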